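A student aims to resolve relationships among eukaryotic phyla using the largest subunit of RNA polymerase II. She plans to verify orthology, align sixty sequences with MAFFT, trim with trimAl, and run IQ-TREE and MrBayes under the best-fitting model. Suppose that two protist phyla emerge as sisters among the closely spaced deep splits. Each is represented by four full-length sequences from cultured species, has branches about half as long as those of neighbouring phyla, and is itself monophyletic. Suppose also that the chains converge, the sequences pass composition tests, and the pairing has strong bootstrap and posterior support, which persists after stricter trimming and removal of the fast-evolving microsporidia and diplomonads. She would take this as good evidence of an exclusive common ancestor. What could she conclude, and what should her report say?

Strong support tells me that this alignment consistently favours the pairing under the chosen model, so I want to know what else could produce that consistency. Paralogy and missing data seem unlikely with verified orthologues and full-length sequences. Cultured sources and four species forming each clade argue against contamination. Composition tests reduce concern about shared amino acid bias, while convergence shows that the chains sampled adequately. Agreement between the programs adds less, since they share similar assumptions.

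Ordinary long-branch attraction between these two phyla does not fit, because their branches are short. Yet that shared shortness bothers me. Two slowly evolving lineages retain ancestral residues that their faster neighbours have lost. Meanwhile, those neighbours can converge on the same replacements, particularly in a constrained protein where each site tolerates few amino acids. If the model underestimates that convergence, it draws the faster lineages together and leaves the slow pair as apparent sisters by exclusion. Closely spaced deep splits offer little true signal to resist this, and even the best-fitting model may miss changes in constraint between lineages.

Do her checks address that possibility? Stricter trimming removes doubtful alignment columns, but this bias can reside in well-aligned ones. Removing microsporidia and diplomonads eliminates the extremes, but leaves the roughly twofold contrast with neighbouring phyla. The pairing could therefore survive both checks, with high support, whether it is real or artificial. A single gene also need not follow the species history across rapid divergences.

I am fairly confident that this risk is too substantial for her to claim an exclusive common ancestor, although the pairing may be true. Her report should describe a well-supported grouping in one gene tree that could reflect shared slow evolution. Before claiming more, she should simulate alignments on plausible trees that separate the two phyla, retaining the unequal branch lengths and allowing constraints to vary across sites and lineages, then see how often her analysis wrongly joins them.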